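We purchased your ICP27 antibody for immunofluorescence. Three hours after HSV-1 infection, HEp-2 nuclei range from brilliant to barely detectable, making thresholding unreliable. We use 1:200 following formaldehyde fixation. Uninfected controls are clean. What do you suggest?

This is most likely real variation, since HSV-1 starts expressing hours apart in neighbouring cells. With clean controls, I'd keep 1:200 for now.

1. Compare three and five hours, co-staining for ICP4. If the same nuclei are dim for both and fewer are dim later, timing is responsible. Expect some cytoplasmic ICP27 later.
2. Tighten the infection by binding at an MOI of about 20 for an hour at 4°C, washing, and adding prewarmed medium. Much of the spread seems to arise after entry, and incubating at 39°C may narrow it. Check this against 37°C in your HEp-2 cells, with matched uninfected controls.
3. If ICP4 is strong but ICP27 stays weak, permeabilise with 0.2% Triton X-100 for ten minutes and try 1:100 overnight at 4°C.

For analysis, outline nuclei using DAPI and measure ICP27 intensity within each, keeping one exposure that avoids saturation. Report the distribution, calling nuclei positive above the 99th percentile of your uninfected controls.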